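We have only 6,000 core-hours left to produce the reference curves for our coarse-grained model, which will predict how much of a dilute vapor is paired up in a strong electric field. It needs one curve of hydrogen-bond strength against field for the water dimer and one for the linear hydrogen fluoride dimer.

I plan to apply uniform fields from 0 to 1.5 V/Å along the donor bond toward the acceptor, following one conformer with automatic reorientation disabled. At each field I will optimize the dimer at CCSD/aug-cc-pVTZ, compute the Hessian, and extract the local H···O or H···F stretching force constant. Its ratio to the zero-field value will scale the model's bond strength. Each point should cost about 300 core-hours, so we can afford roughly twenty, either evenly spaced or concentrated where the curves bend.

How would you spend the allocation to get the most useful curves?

The fraction of vapor that pairs up depends on the free energy of a dimer relative to two separate monomers in the same field. A local force constant gives the curvature at the bottom of the well. Curvature and depth often move together across similar hydrogen bonds, but a field gives them a reason to separate, because it also stabilizes the dissociated molecules.

That effect is large here. A dipole of about 1.8 debye aligned with 1.5 V/Å gains nearly 0.6 eV, against a zero-field binding energy of roughly 0.2 eV. Free monomers can each align fully, whereas partners in a dimer must compromise with the bond geometry. For water especially, the bond could stiffen while pairing becomes less favorable. Hydrogen fluoride may behave better, since both dipoles can align head to tail, but even there I would not expect proportionality. At room temperature, an error of just 0.06 eV changes the pairing constant about tenfold.

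Your fixed orientation keeps the field direction well defined, and CCSD with that basis should describe dipoles and polarization well enough. Neither those choices nor the grid spacing is likely to matter as much as the quantity being plotted. I am confident the force-constant ratio is unsafe as the model's input, though I cannot say how far off it would be.

I would spend the allocation on binding curves instead. Run both dimers at 0, 0.3, 0.6, 0.9, 1.2 and 1.5 V/Å, costing 3,600 core-hours. Allow about 600 for counterpoise corrections and for monomers optimized and aligned at each field. Use the energy differences for well depths, and the Hessians, dipoles and polarizabilities to estimate the vibrational and orientational contributions to pairing. Put another 1,200 into four points where the binding curves bend.

Keep the last 600 for any geometry whose Hessian shows an unstable internal bend. In particular, the strictly linear hydrogen fluoride dimer is a saddle point at zero field, so let it relax to the bent minimum at the low-field end before using it in the pairing calculation.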